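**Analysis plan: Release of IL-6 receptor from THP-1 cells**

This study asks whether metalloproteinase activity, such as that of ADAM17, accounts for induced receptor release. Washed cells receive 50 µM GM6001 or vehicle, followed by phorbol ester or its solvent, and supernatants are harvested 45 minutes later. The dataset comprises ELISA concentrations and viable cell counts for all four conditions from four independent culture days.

The inhibitor comparison will be the primary analysis. Stable knockdown would be needed to interpret drug-resistant shedding accumulated over days without stimulation, but this is a 45-minute phorbol response, for which GM6001 is a suitable test.

We will normalize concentrations to cell number and subtract each matching unstimulated value. For each culture day, inhibition will equal 1 − (induced release with drug ÷ induced release with vehicle). We will report the mean and its 95% confidence interval. Substantial inhibition will indicate metalloproteinase dependence, while a narrow interval around zero will count against it.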